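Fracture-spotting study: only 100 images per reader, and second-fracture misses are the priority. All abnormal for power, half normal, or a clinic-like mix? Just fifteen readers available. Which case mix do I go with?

I'd use an enriched mix of about 30 normal, 35 single-fracture and 35 two-fracture images. Of your three options, half normal is closest, but it spends more of your 100 on normals than this question needs. Thirty keeps "no fracture" a credible answer and gives you a rough false-positive rate.

I'd avoid all abnormal. Without feedback, readers who always expect a fracture are likely to persist until they find one, yet feel free to stop before a second. That raises single-fracture detection without helping doubles, inflating the apparent second-fracture deficit, and can add false calls. How much this affects trained readers is uncertain.

The singles matter as much as the doubles, because you need to know how often the same fracture is missed on its own. Ideally, build 70 cases, each with a subtle test fracture, in versions with and without a more obvious second one. Counterbalance so that each reader sees only one version of each case. If you can't edit images convincingly, match singles and doubles on site and subtlety. Pilot with two or three colleagues outside your fifteen, aiming for about 60 to 80 percent detection of test fractures alone. Check that they are willing to close a case unmarked, and revisit the instructions if not.

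That gives 525 readings per fracture condition. As a rough guide, expect to detect a drop of 10 to 15 points, but probably not 5. Simulate it with plausible reader and case variation before committing, and analyse with a logistic mixed model including both. Decide beforehand whether to count only doubles where the obvious fracture was found.

Half normal is better if specificity or ROC performance is also a main outcome. A clinic-like mix suits estimating real-world miss rates, but would leave you only a handful of doubles. If the simulation looks marginal, move to 20 normal, 40 single and 40 double.

Have readers mark every fracture with a confidence rating, and log the order of marks and when they close the case, so you can distinguish stopping early from looking and still missing. Tell everyone that images may contain no, one or several fractures, without revealing that second misses are the point. Report that wording, and give detection rates for singles and doubles separately.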